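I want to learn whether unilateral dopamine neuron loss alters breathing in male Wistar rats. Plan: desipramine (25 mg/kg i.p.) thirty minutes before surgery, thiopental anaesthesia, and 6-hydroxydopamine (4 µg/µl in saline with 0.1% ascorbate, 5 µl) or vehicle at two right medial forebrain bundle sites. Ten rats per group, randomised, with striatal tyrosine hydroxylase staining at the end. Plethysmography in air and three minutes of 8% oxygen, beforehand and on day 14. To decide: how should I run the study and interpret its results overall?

I start with what this lesion method relies on. It was developed in adult rats, and needs a compact dopamine pathway, transporter-mediated uptake of 6-hydroxydopamine and a noradrenaline transporter that desipramine can block. Adult male Wistars have all three, so the method is being used on the material it suits.

Could noradrenergic fibres still be damaged? They run through the same bundle, and the dose is generous, so protection may be incomplete. However, 25 mg/kg desipramine thirty minutes beforehand is the standard protective regimen. To account for a breathing change, residual damage would have to disturb respiratory noradrenergic control substantially. Here it should be partial, one-sided and mainly in ascending forebrain fibres, well away from the brainstem projections most relevant to breathing. I regard it as a modest limit on specificity that is unlikely to drive the result.

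Plethysmography comparisons also assume similar body size, and lesioned rats may weigh less than shams by day 14. A 10% weight deficit would inflate per-kilogram volumes by about 11%. That could matter, but it is easy to recognise by reporting weights, absolute volumes and the hypoxic response relative to air.

I would run the study as planned, with identical desipramine and anaesthesia in both groups, fresh 6-hydroxydopamine kept cold and dark, slow infusion and soft food during recovery. I would habituate the rats, record during quiet wakefulness, measure body temperature and analyse a fixed window after the chamber reaches 8% oxygen. I would also set a lesion criterion beforehand, such as at least 80% loss of striatal tyrosine hydroxylase staining. The key test is whether rate, tidal volume and minute ventilation change more from baseline in lesioned rats than in shams. Such a difference would support an effect of unilateral dopamine neuron loss on breathing, while its absence would argue against a large effect at two weeks, allowing for compensation by the intact side.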